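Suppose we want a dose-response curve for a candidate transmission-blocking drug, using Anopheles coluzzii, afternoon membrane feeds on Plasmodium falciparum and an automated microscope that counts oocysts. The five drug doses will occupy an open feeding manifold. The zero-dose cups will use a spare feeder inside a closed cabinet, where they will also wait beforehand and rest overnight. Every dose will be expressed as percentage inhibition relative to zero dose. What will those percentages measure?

Start with what produces a count. Let B be the mean number of oocysts that untreated mosquitoes would carry from a given feed under standard lighting. Let r be the fraction remaining at a given dose, so that true inhibition is 1 − r.

Next, include the housing. A. coluzzii kept in dark enclosures before, during and after a P. falciparum feed are infected more often and carry more oocysts than those under standard lighting. For illustration, write the effect on the mean as a factor D, greater than one.

The open, dosed cups then average B × r, and the enclosed controls average B × D. Calculated inhibition is 1 − (B × r)/(B × D), which is 1 − r/D.

Sharing a culture has cancelled B, but D remains. For an inactive drug, r is 1 and the calculation gives 1 − 1/D, an apparent inhibition at every dose. If only the dosed cups were enclosed, it would give 1 − r × D, which could conceal real blocking.

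The usual safeguards leave D in place. The effect occurs at the same feeding time and with no detectable difference in meal size. A better microscope only counts the extra oocysts more accurately, and repeating the layout repeats the bias. Drug and housing are confounded, because these data cannot separate r from D.

Now give all cups the same housing factor H. The ratio becomes (B × r × H)/(B × H), which is r, so we never need to know H. The procedure follows from this.

1. Use the same containers and lighting for every dose, including zero, before, during and after feeding. All three must match because the stage that matters is unknown.
2. Put controls and dosed cups in every room and on every shelf used.
3. Keep one regime throughout. Ordinary lighting serves if the controls are infected well enough to reveal a reduction.
4. Calculate inhibition against the controls from the same feed.

For this curve, bring the spare feeder and its cups out beside the manifold.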